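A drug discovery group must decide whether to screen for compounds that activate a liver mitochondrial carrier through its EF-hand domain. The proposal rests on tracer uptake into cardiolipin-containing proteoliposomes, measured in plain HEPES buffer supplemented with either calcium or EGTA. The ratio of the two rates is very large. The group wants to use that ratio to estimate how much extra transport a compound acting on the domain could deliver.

Write uptake per incorporated carrier as v = k × m, where k is protein activity and m represents membrane competence. The measured ratio is then (k₊/k₋) × (m₊/m₋), with subscripts denoting calcium's presence or absence. Only the first factor offers a drug target. Without salt or divalent cations, anionic membranes apparently destabilise, so m₋ can approach zero and inflate the ratio enormously. Remeasure with about 1.5 mM free Mg²⁺ in both conditions to bring m₊/m₋ towards one. Verify this using carrier lacking the EF-hand domain, and screen only if the intact protein alone responds.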